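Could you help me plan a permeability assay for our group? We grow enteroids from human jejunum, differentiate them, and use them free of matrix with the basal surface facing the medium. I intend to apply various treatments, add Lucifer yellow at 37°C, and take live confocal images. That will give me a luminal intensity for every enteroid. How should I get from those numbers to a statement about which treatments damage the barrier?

A single intensity won't tell you, because enteroids of this kind accumulate Lucifer yellow while their junctions are intact. Counting bright lumens would put healthy ones among the damaged. Results differ between labs, so first establish whether yours keep the dye once the bath is clear.

Load untreated enteroids with 100 µM dye in DMEM F12 for 30 minutes at 37°C, shaking gently. Wash three times in dye-free medium containing calcium, since leftover dye could keep entering and conceal a leak. Record the fraction that are bright, keep them at 37°C, and measure those lumens against local background at 30, 60 and 90 minutes after dye addition. Give a parallel loaded sample 2 mM EDTA for 30 minutes to open its junctions.

Fading without EDTA suggests leakage or bleaching. If many enteroids are dark, image a separate sample in dye before and after EDTA, and score exclusion if they fill only afterward. If yours load and stay bright until EDTA is added, compare your treatments by retention, treating it as a test for gross damage.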